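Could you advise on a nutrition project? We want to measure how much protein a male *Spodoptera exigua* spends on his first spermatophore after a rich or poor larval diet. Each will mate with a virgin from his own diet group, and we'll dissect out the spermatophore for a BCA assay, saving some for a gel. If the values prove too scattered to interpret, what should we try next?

Before adding replicates, consider that you're measuring one individual's output after it has sat inside another. A bulk assay counts whatever the recipient adds, and misses whatever she removes. Since your females also differ in diet, their influence could add scatter or even pass for a difference in male investment. Nobody has measured how much they contribute, so this is only a suspicion. Use females from a single diet in any case.

You can also largely take the female out of the measurement. You might fear that stopping a mating would leave you half a spermatophore, but these males complete it on their own once started. Allow five minutes of coupling, part the pair gently, and keep him alive in a clean cup until it is finished. Lift it off with clean forceps and snap-freeze it.

Pilot this on both diets, recording completion times and failures, and check bulb, neck and filling against natural specimens. Reject partial ones, and don't assume that external and natural protein totals are equal.

For the gel, extract with protease inhibitors and keep the delay before freezing short and identical. Cleavage occurs without the female, which points to his own proteases, so unequal waits could look like an effect of diet.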